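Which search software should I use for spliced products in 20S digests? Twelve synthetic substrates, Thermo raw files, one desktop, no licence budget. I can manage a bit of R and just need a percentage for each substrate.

I'd use FragPipe with MSFragger, free for academic use, and a custom database per substrate. Comet is a good alternative if you aren't eligible. The purpose-built invitroSPI is worth considering for comparison with published digests, but its original workflow relies on Mascot.

1. In R, enumerate ordinary fragments and forward and reverse cis-spliced products, using the same length range, say 7 to 20 residues. Collapse I/L equivalents and call anything explainable by simple cleavage unspliced.

2. Write each as a FASTA entry, add contaminants and decoys, and convert the raw files to mzML with MSConvert.

3. Search entries whole, without further digestion, at 10 ppm precursor and 20 ppm fragment tolerance for Orbitrap MS2, allowing methionine oxidation.

4. Filter at 1% FDR, separately for each class. Estimates are shaky with so few hits, so inspect spliced spectra and reject near ties with unspliced matches.

5. Remove products present in zero-time or no-enzyme controls. Run the undigested substrates if you lack these. Also search them for synthesis deletions and exclude products sharing those junctions, since digested impurities look spliced.

6. Divide unique spliced sequences by all unique products and multiply by 100. Repeat separately for internal products and those containing the substrate's first or last residue. The latter are more often spliced and dominate in short substrates, which tends to inflate their overall percentage.

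Report this as a percentage of identified sequences, with counts and substrate lengths, noting that trans-splicing was excluded. The share by amount is usually much lower, and summed MS1 areas give a rough estimate of it.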